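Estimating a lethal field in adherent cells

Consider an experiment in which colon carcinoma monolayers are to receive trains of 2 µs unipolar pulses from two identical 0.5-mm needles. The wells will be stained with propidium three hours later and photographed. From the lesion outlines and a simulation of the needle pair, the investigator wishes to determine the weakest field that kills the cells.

Before matching an outline to a simulation, ask whether the model describes the well during pulsing. With lethal unipolar trains of pulses lasting 100 µs or more, a thin cathode bubbles heavily, adding gas that the model leaves out. A 1.2-mm cathode is the default for that work, although findings vary by laboratory and a glance at one's own electrodes is always sensible.

Here each pulse lasts only 2 µs, comfortably inside the range of 10 µs or less where bubble-free pulsing with thin needles is appropriate. The planned stain also falls within the 2–4 hours when lesions are largest.

The ordinary procedure therefore applies. Compute the field for the actual needles at 1 V. Measure from a needle's center to the lesion border, perpendicular to the line between the needles, and multiply the computed field at that point by the applied voltage. Because the pair is symmetric, both electrodes provide usable borders.

Keep the identical needles, average the readings within each well, and report the threshold across replicate wells.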